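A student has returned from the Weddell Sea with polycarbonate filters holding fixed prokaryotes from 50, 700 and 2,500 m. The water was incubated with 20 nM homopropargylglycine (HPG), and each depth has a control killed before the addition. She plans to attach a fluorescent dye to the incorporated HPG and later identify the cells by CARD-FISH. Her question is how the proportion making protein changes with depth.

Most people would embed the filters in agarose, click on a standard azide and count on the membrane. To see why that fails, consider how a cell becomes a positive count.

A cell containing h units of HPG gives a signal e × h, where e reflects click efficiency. It is detected when this exceeds a margin T set by the fluctuations of the background. The smallest detectable uptake is therefore h = T/e. Deep cells generally take up less, so more of them fall below this limit, exaggerating the decline with depth.

She must raise e and lower T. Picolyl azide raises e by chelating copper, and finds about twice as many active cells as standard azide. Extra copper or standard azide will not make up the difference. T rises with background, which roughly doubles if agarose is present during clicking and is about three times higher on membrane than on glass. The procedure follows from this.

1. Cut unembedded live and killed wedges. Incubate each in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, dark and at room temperature.
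2. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
3. Now embed in 0.1% low-melting agarose, permeabilise and hybridise.
4. Dry each wedge face down on a thin coat of 3% gelatine and peel it away. Compare recovery with initial counts and inspect the membrane, since fragments can inflate totals.
5. Photograph at least 800 DAPI-stained cells per replicate at one unsaturated exposure, starting near two seconds.
6. Report the percentage with coincident HPG signal, using a threshold that leaves under 2% of killed cells positive.

The limit T/e never reaches zero, so the 2,500 m value may still be low. Replication behind these gains is thin, and she should pilot cell and signal retention through CARD-FISH.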